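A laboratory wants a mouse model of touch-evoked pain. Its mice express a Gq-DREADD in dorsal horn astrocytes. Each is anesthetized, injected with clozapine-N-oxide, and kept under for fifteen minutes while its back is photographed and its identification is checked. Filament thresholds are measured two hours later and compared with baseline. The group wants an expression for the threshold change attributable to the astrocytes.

The mice are motionless just as activation begins. Write the threshold change as ΔT = H + A(s), where H covers procedural effects and A is the astrocyte effect given early sensory input s. Subtracting control-vector mice removes H but leaves A dependent on s. With touch and movement, nociceptive synapses appear to strengthen, making A negative. Without them, synapses weaken and A stays near zero, even after waking. Therefore, inject awake, allow immediate movement, and then subtract controls. This reasoning comes from male rats, so pilot both dosing conditions in mice.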